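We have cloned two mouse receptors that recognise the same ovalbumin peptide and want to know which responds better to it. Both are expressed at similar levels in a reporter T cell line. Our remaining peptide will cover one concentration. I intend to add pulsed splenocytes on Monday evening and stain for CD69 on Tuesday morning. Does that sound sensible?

CD69 builds towards a ceiling, so by Tuesday a receptor needing roughly ten times more peptide could look as good as its rival. Start on Monday morning instead, and stop the cultures after about 4 hours. Compare CD69 brightness and percentage positive on the reporter cells, with unpulsed and anti-CD3 controls stopped at the same time. One concentration can rank the responses but cannot measure a sensitivity ratio. This timing has limited support, so check in a few spare wells that the stronger line is above background and still climbing.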